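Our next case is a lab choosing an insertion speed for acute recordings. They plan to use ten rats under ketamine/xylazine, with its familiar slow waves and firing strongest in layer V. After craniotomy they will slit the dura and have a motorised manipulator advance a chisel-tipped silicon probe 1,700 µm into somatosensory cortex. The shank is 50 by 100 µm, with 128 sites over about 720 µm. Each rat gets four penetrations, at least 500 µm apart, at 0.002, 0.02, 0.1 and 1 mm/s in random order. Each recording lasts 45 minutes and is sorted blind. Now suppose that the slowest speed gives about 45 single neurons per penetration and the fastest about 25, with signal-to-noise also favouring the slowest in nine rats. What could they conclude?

Reading depth from a manipulator assumes that the material stays still, whereas cortex dimples, drags and relaxes at a rate-dependent pace. Different speeds could therefore leave the sites in different layers, which matters when layer V fires most. Here, though, the dura is slit, the tip is sharp, and the array covers roughly 1,000 to 1,700 µm, taking in much of layer V and part of VI. A plausible residual offset of around 100 µm changes only a seventh of that span. Losing 20 of 45 neurons would probably require several hundred micrometres, and the shallower placement caused by dimpling would tend to keep layer V on the array. Depth is an unlikely explanation, and the position of the strongest slow-wave firing along the shank gives them a check in the existing data.

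The comparison also assumes similarly settled tissue. The slowest insertion takes about 14 minutes and the fastest under two seconds, so the slow track has a head start. However, the probe keeps moving throughout, and its tip reaches the recorded depths only in the last six minutes or so. That is modest beside a 45-minute recording. It could enlarge the early difference, but is unlikely to explain the whole gap, as comparing the later portions would show. Random order and spaced tracks also make anaesthetic drift or earlier damage poor explanations.

They could reasonably conclude that inserting at 0.002 mm/s gives better acute recordings than 1 mm/s with this probe and preparation, yielding about 80% more single neurons and better signal-to-noise in nine of ten rats. That justifies spending the 14 minutes. Reduced injury near the shank is a plausible reason, although demonstrating it would take histology, and the result does not establish the best speed for chronic implants.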